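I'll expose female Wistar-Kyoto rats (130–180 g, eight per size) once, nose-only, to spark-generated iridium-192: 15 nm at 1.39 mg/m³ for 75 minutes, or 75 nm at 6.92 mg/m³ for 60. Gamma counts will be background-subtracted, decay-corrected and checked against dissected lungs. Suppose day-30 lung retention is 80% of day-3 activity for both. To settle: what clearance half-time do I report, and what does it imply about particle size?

The gamma counter responds to iridium-192 wherever it sits and whatever its form, so the first question is whether the decline represents particles leaving the lung. Decay alone would leave about 78% after 27 days, almost exactly your result, but you have corrected for it, so no clearance would read as 100%. The label is the particle material itself, and iridium dissolves very little. Starting at day 3 excludes most early airway and gut activity, and the dissected lungs check for signal from elsewhere. The 20% loss should therefore be real.

Unequal burdens could matter if the larger dose slowed macrophage clearance. Concentration multiplied by time differs fourfold, and at a rough ventilation of 0.15 litres per minute the rats inhale about 16 and 62 µg. Only a fraction deposits in the deep lung, perhaps 5 to 15 µg. Overload generally needs hundreds of micrograms to a milligram or more per rat lung. Even allowing for the high surface area and loose packing of these particles, a single exposure at this level is unlikely to slow clearance enough to conceal a size effect.

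The remaining risk is extrapolation. Clearance of insoluble particles slows over months, and you will have observed only about a third of one half-time. That limits the figure to your observation window without undermining the comparison within it.

The rate constant is −ln(0.80)/27, or 0.0083 per day, so report a biological clearance half-time of about 84 days for both sizes, stated as a single-exponential estimate over days 3 to 30. This implies slow clearance with no detectable difference between 15 and 75 nm iridium agglomerates over that period. It does not establish that their initial deposition or their small translocated fractions are equal.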